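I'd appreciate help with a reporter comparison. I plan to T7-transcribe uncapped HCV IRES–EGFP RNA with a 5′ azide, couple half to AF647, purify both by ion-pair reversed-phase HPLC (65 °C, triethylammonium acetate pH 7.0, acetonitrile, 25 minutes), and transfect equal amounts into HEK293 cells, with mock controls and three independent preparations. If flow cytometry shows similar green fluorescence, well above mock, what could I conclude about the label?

Uncapped RNA depends on its folded IRES to recruit ribosomes, so green fluorescence reports how much functional RNA reaches the cytoplasm and is translated. Your HPLC conditions will melt much of that structure, but the backbone should survive 25 minutes at neutral pH, and the IRES can refold on cooling and meeting magnesium. Both RNAs receive the same treatment, and expression well above mock would confirm that both retain a working IRES.

You could therefore conclude that attaching AF647 at the 5′ end does not appreciably change overall EGFP output relative to the azide RNA in HEK293 cells, within the scatter of your three preparations. The labelled RNA would be a suitable reporter.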